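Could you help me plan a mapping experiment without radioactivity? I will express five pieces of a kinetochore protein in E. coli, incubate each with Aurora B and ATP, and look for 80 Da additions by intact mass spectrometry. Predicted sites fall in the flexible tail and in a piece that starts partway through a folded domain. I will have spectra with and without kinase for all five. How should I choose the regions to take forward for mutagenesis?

The usual approach is to keep whichever pieces gain mass, but that can discard candidate sites. A bacterial fragment can stay unmodified while a shorter piece of it is phosphorylated efficiently, and changing the detector cannot reveal phosphate that was never added. This is known from one kinesin fragment pair with Aurora B, so check whether it applies to your protein.

For each negative fragment with predicted sites, make a shorter version that retains them. React both side by side at matched loading, with INCENP to activate the kinase. Include a known substrate and kinase-dead, tag-only and no-substrate controls. Add folded full-length protein if you can get it. Do this even if the tail is heavily modified, since signal strength doesn't rank biological importance.

If both versions gain phosphate, keep the region and suspect the first run. If neither does while the known substrate works, lower its priority without excluding it. If only the shorter one does, locate the residue by tandem mass spectrometry and take it forward as a candidate, to be confirmed in native protein.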